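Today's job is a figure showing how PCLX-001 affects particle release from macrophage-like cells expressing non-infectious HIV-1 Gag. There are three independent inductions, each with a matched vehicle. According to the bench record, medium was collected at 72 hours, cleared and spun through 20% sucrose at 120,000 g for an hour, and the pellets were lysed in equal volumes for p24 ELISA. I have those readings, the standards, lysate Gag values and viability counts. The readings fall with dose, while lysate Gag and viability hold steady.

A p24 ELISA can mislead after myristoylation is inhibited if it is run on whole supernatant. Gag that cannot assemble may still leave cells in soluble form, lifting the total even as particles disappear. So I need to know what went into these wells.

It was material pelleted through sucrose. Soluble Gag would have stayed above the cushion and been removed before the assay. These readings already represent particle-associated Gag, and I can analyze them in the ordinary way.

1. I will subtract the blanks, fit the standard curve and confirm that the samples lie within its usable range. Anything below the quantification limit will be reported as below that limit.
2. I will multiply each concentration by its dilution factor and the pellet lysis volume, then divide by the volume of medium spun. This gives pelleted p24 per milliliter of medium.
3. Within each induction, I will divide each treated value by its matched vehicle value. Percent inhibition is 100 × (1 − that ratio).
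4. I will calculate the same ratio for lysate Gag and divide the pellet ratio by it to obtain relative release efficiency. Since cellular Gag is steady, this should change little.
5. I will plot all three inductions against dose, with their mean and spread, and put viability beneath them. The axis will read "pelleted p24, relative to vehicle".

The decline means what it appears to mean: treated cells released less Gag in particles. Steady lysate values argue against reduced expression, and steady viability argues against cell loss. The legend will describe the spin so readers know which fraction was assayed.

The question concerns particles, and the measurement answers it. No further fractionation is needed, so I will make the figure from the data in hand and report dose-dependent inhibition of particle release.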